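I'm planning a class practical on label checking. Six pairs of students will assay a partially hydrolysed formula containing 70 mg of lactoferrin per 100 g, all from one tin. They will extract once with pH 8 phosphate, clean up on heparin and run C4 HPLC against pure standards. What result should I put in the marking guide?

Your students will count only the protein that survives preparation, using standards that undergo none. In any such assay, the sample's other ingredients can retain the target or hinder its capture. If this formula does either, all six pairs could agree on a low figure and wrongly fault the label.

They might get nearly 70, or less than half of that. Plain phosphate suits many dairy foods, but labs differ widely on partially hydrolysed formula, and nobody has established why.

Before the class, measure recovery of a known addition to that tin's powder, starting with two warm phosphate extractions. Below about 90%, switch to pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. On one lab's evidence, these work best together and less well at higher pH. Consider two or three extractions at this content, recheck recovery, and base the guide on that run.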